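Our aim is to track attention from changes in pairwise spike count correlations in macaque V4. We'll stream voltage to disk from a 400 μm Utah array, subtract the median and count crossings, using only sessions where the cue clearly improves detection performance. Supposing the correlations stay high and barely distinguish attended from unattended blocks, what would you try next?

One would normally wonder whether the monkey uses the cue, but your performance criterion settles that. What remains is that your index pools every reason two detectors might fire together. Interference common to both supplies matching false events, laying down a floor of correlation that need not respond to your manipulation.

Background voltage could provide that floor here, raising correlations in both blocks and compressing their difference. You might abandon a useful index of attention.

Electrodes 400 μm apart can cross threshold together on background that the median leaves behind, and their waveforms won't warn you. It's unclear how common this is, so first look for ±0.5 ms coincidences above chance, which is about 4% at 40 spikes/s.

If the excess is widespread, redo detection on voltages whitened across channels. Find events beyond 3σ with one round of ZCA, estimate the covariance with them removed, and apply the updated matrix to the full pre-whitening signal. Starting from a −6σ threshold, check that the excess has largely cleared, then compare the attention conditions again at matched rates.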